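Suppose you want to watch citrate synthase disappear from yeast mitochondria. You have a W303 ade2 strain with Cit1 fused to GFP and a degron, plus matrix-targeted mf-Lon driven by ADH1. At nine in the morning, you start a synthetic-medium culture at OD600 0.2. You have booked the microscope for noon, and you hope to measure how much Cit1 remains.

At noon, expect nearly all of it to remain. Despite that constitutive promoter, degradation in these cells waits until adenine runs short and growth slows. Nobody yet knows why.

So schedule the shortage yourself. Grow the cells with 50 mg/L adenine to OD600 1.2–1.5, wash them, and resuspend at about OD600 3 in synthetic medium with 1% glucose and 0–2 mg/L adenine. Make your main measurement four hours later, against equally treated protease-free and degron-free cells. Look hourly the first time, because Cit1 may behave differently from a reporter.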